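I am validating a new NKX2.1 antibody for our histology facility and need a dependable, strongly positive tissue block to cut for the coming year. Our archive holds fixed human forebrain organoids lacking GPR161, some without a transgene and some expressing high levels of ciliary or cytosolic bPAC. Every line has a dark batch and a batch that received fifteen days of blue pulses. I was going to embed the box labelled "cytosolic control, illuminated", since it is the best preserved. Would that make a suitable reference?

Embed the mutant organoids that carry no bPAC, from either lighting condition. Despite its label, the box you picked received a dorsalising treatment. Sustained cAMP elevation counteracts GPR161 loss whether it comes from cytosolic bPAC, ciliary bPAC or forskolin, so both illuminated transgenic batches are likely to be poor in NKX2.1. Sparse staining there could make you reject a good antibody. Do not use them as guaranteed negatives either, because the evidence is slim and some ventral cells may remain. Confirm your chosen batch with an established NKX2.1 antibody before cutting the reference slides.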